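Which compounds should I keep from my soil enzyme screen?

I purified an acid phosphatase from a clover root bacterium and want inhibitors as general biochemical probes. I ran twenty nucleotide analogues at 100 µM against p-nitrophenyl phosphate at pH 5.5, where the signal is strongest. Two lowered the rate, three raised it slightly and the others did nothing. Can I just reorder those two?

Rerun all twenty at pH 5.5 and in Tris at pH 8 first. A ligand can stimulate an acid phosphatase in acid yet inhibit it in mild alkali, so your rejects may include real inhibitors. If the alkaline reaction is slow, incubate longer within the linear range. Quench with NaOH, read at 405 nm, subtract enzyme-free blanks and divide each rate by the vehicle rate at the same pH. Keep anything that reproducibly inhibits in either buffer. Evidence for such reversals is thin, but the paired plates will show whether your enzyme behaves this way.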